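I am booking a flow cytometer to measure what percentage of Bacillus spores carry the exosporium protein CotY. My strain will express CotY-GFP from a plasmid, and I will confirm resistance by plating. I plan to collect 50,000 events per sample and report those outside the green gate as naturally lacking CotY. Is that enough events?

The construct matters more than the event count. Plasmid-borne exosporium fusions leave some spores dark, often many in bench experience, even when nearly all remain resistant. A cytometer would measure that labeling failure very precisely. Integrate a single copy at a neutral site under its native promoter and ribosome binding site; expect weaker fluorescence but labeling of most spores. Gate spores by scatter, set the green threshold with untagged spores, and verify by microscopy that the dimmer label is being detected. Report labeled events over all spore events from independent preparations of the integrated strain.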